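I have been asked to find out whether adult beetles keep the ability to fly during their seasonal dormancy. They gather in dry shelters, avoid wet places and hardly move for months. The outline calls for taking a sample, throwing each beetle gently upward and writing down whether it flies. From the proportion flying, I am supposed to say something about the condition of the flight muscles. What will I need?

Dormancy is the catch, since a capable flier may simply drop. Fully dormant *Luprops tristis* ignore tossing yet fly off a wet tile in numbers. That is worth checking for in my species. Alongside the toss, I'll put 20 beetles on an earthen tile half covered with water, clear of its tray's walls, and count takeoffs up to a cutoff set generously from a pilot. Those that stay get recorded as showing no flight. If the tile fails too, I'll check it with active beetles and dissect dormant ones before claiming muscle degeneration.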